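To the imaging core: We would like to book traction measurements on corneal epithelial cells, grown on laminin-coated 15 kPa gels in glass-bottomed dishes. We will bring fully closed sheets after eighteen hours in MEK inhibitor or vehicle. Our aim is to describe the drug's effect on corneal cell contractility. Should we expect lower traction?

Reply: Your plan lets a control in one condition speak for all conditions. Wherever a control happens to run low, anything judged against it looks high. In viral entry screens, for example, the standard control fails in certain cell lines, probably because its particular way in is blocked, and scores divided by it become inflated.

A closed sheet could be such a low point. In a kidney line, untreated traction can decline nearly threefold from 80% coverage to closure, while MEK-inhibited cells sit unchanged between those values. The reason is unknown, and corneal cells may differ, but you could see higher traction with the drug and mistake it for stimulated contraction.

Because the direction may flip with confluence, matched closed sheets aren't enough. Please bring both groups at about 80% as well, seeded to give the same culture time and exposure. Book at least three independent experiments, with two or three gels per condition. We will keep the coverages separate and plot absolute traction, which should show whether controls, treated cells or both change.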